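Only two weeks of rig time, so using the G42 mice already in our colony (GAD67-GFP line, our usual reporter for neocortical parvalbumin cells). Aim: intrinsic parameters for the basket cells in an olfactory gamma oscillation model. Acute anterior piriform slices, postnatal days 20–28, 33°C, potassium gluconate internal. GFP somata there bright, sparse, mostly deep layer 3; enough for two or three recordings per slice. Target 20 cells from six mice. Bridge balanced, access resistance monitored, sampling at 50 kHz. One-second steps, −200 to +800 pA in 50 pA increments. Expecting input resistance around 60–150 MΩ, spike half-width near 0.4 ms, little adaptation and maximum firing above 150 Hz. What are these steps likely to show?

Let's see what those numbers depend on. The recording has to resolve fast spikes, the cells have to be mature enough to make them, and the green cells have to be fast-spiking basket cells.

At 50 kHz you get twenty samples across a 0.4 ms spike, and you have temperature, bridge and access covered. The youngest mice might be a little slow, but fast spiking should be recognizable by three weeks. And 800 pA across even 60 MΩ is nominally 48 mV, so you should pass threshold comfortably, though perhaps without reaching every cell's maximum rate.

That leaves identity, and your evidence for that comes from neocortex. G42 doesn't report the parvalbumin gene. It's a GAD67 transgene expressed in a subset of interneurons, and nothing obliges it to pick the same subset in three-layered olfactory cortex. Does what you see reassure us? Brightness only tells us the transgene is active. Basket cells supplying the densely packed principal somata should be reasonably common in layer 2 and through layer 3, whereas yours are sparse and mostly deep. They could be a deep subset of basket cells, but they could well be another population, and twenty clean recordings would then give your gamma model the wrong neuron.

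So I wouldn't expect a uniform fast-spiking set. My bet is that many will show broader spikes, higher input resistance, and adapting or irregular trains that fall short of 150 Hz, although location alone can't establish that. Keeping only the fast ones could leave you with very few cells when the rig time ends.

I'd keep the steps, but before starting, stain piriform sections from one G42 mouse for parvalbumin, using neocortex in the same sections as the positive control. Then treat the first recording day as a pilot, with biocytin fills to look for basket axons in layer 2. Commit the remaining mice to GFP targeting only if those agree with fast spiking. Otherwise, spend them on multipolar cells near the layer 2/3 border, regardless of GFP, identified by firing and fills.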